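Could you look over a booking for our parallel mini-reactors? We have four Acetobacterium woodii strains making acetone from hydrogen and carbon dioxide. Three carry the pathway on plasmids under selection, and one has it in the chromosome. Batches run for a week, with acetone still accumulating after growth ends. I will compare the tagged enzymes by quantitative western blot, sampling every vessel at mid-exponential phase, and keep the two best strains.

Move that sample to the start of stationary phase. Strains with matching bands during growth can separate later, and plasmid expression can fade even under selection. Since your cells keep producing after growth, that late change may be what distinguishes them.

First follow density, pH and acetone in these reactors, because bottle curves will not locate their plateau. Then harvest three cultures per strain as each levels off, with gas still flowing and before density drops. Keep pH control the same, and match antibiotic exposure as far as resistance allows.

Blot against purified standards within the linear range. Report nanograms per microgram of soluble protein for each enzyme, each operon and the whole pathway. If you have spare lanes, add an early exponential sample and divide late abundance by early abundance. A ratio well below one indicates fading, which a late blot alone cannot show. Check weak strains for plasmid loss or deletions.

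This timing rests on limited evidence from other acetogens, so compare your ranking with final acetone titers and follow the titers if they conflict.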